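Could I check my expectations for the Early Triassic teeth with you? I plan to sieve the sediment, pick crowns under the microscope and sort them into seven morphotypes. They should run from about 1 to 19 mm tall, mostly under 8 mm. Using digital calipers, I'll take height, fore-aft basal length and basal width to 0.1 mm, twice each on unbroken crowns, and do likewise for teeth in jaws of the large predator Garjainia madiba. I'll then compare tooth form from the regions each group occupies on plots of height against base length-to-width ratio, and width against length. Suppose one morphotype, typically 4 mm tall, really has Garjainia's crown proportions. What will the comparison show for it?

The outcome depends on what the axes measure. Height, basal length and basal width are all absolute sizes, and only the length-to-width ratio describes shape. Two crowns with identical proportions therefore coincide on these plots only if they are also about the same size.

As a rough illustration, take a crown 4 mm tall with a base of 2 by 1 mm, and a Garjainia crown 20 mm tall with a base of 10 by 5 mm. On the first plot, both have a ratio of 2, but they lie 16 mm apart in height. On the second, they lie on the same line through the origin, with one five times farther out. Overlap would require the jaw sample to include crowns near 4 mm. A few small or erupting teeth might approach that, but most teeth of a large predator should be several times taller, so size will dominate the separation.

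Caliper precision is a lesser concern. An error of 0.1 mm on a 1 mm width shifts the ratio by about 10%. This broadens the small morphotype's cluster, but cannot create or close a severalfold size gap.

The morphotype will thus occupy a region largely or wholly separate from Garjainia on both plots, despite having the same proportions. Reading that separation as a difference in form would wrongly exclude it as a possible match, including as a juvenile. The resemblance will appear only as a shared range of base ratios and alignment along the same width-to-length line. To compare form, plot height divided by basal length against basal width divided by basal length, or use log measurements scaled by their geometric mean, and report size separately. Curvature and serrations should then inform any assignment, since matching proportions alone do not establish identity.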